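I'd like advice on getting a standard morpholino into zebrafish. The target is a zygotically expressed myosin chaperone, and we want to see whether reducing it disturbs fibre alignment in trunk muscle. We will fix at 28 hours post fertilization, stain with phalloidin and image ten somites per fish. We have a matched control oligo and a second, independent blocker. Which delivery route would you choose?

People usually worry that a morpholino will wear off, but 28 hours is well within its working life.

You need to get a poorly permeant molecule into cells, and sometimes the cells will do that for you by gulping the surrounding fluid. This is why soaking 6 dpf larvae in 20 µM plain oligo partly knocks down genes in their pinocytic mid-intestinal enterocytes. It requires swallowed water to reach those specialised cells, and the uptake stays there. Your embryos have no open, working gut, and your target is muscle, so that route doesn't exist for you.

Inject in the usual way, delivering about 1 nl into the yolk at the one- to four-cell stage, when the oligo can still spread to all the blastomeres. Titrate to the lowest effective dose, inject siblings with the control, and confirm any fibre defect with your second blocker.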